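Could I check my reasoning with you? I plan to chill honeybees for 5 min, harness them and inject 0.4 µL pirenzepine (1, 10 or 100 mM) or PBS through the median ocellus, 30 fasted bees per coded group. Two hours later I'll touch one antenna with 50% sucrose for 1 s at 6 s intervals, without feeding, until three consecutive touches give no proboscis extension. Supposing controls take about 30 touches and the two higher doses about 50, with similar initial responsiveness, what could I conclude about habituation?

Your score records when the proboscis stops extending, so tired muscles could in principle give the same endpoint as habituation. However, 30 brief extensions over three minutes is little work for an organ used throughout foraging, and pirenzepine would have to improve endurance by about two thirds. Insect neuromuscular transmission is glutamatergic, which makes that an unlikely effect of a muscarinic antagonist. Exhausted bees would also fail when you touched the other antenna, whereas habituated bees should respond, so one final touch offers an easy confirmation.

The count also depends on how strongly sucrose drives the response. Since 50% is near the ceiling, similar initial responses to it could hide greater sucrose sensitivity in treated bees. That bears on why they habituate later, and a dilute sucrose series would address it if you wanted to claim an effect specifically on the plasticity mechanism.

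You could reasonably conclude that pirenzepine at 10 and 100 mM slows habituation of proboscis extension, raising the touches needed from about 30 to 50 without evidently changing the initial response. This is consistent with muscarinic signalling contributing to habituation, although these doses don't identify a receptor subtype or site of action.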